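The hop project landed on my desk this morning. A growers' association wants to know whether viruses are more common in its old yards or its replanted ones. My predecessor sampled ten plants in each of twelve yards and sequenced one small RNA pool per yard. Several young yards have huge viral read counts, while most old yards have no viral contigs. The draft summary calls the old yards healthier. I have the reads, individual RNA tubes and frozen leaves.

What would make "healthier" true? Fewer infected plants, and nobody has counted those. The reads reflect virus abundance and the plants' silencing response together. An old yard could have ten infected plants that yield too little viral small RNA to assemble, while a young yard could owe everything to one plant. I cannot use a tenth of a young yard's signal as the least an infected old plant would give. The comparison might even be backwards.

First I will set aside the individual tubes, since the answer depends on them. Then I will list every virus with a contig in any yard, add those from earlier local hop surveys, and update the database with recent regional finds.

I will map all twelve libraries against that list, noting contigs, coverage and reads per million (mapped over total, times a million). Any two of a contig, more than 200 reads per million and more than 60% coverage will earn a flag. Lacking a flag will not excuse a yard from testing.

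The essential job is RT-PCR for each candidate on all twelve pools. I need primers checked against our assemblies, positive and negative controls, and sequenced products, because a hop sequence could give a convincing band. Surprising positives get re-extracted from the frozen leaves.

Each pool that amplifies then becomes ten separate tests. I will report positives over plants tested with a binomial interval, and compare age groups yard by yard, keeping the RT-PCR-negative yards in the comparison.

For disagreements I will look at read lengths. Abundant, genome-wide reads of 21–22 nucleotides would suggest active silencing. A thin mixture or a peak at 24 would not justify dismissing a positive.

I should avoid claiming that long infection weakens silencing, since that remains a hypothesis. I also will not know whether sequencing misses much in hops until I compare the assays, and amplification alone will not prove replication. Meanwhile, I am changing the draft to say that numbers infected are undetermined.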